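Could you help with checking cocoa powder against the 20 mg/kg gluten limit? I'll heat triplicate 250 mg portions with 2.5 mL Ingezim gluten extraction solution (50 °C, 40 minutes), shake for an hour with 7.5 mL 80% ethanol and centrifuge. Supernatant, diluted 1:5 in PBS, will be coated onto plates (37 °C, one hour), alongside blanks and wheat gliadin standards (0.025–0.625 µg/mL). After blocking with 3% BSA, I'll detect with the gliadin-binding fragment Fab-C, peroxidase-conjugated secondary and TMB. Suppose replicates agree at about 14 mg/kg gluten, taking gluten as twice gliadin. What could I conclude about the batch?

The extraction and dilution amount to 200 mL per gram, so 14 mg/kg gluten corresponds to 0.035 µg/mL gliadin in the well, just above the lowest standard. The calculation assumes that gliadin from cocoa reaches the plastic and is detected as efficiently as clean gliadin. Any overall recovery below 70% would put the true content above 20 mg/kg.

The first difference is extraction. Cocoa is rich in polyphenols that bind proline-rich proteins such as gliadin, precipitating them or masking their epitopes. Reducing and disaggregating solutions help to dissolve gluten, but cannot be assumed to prevent this, and cocoa methods commonly add a protective protein such as fish gelatin or skimmed milk. The standards never encounter these polyphenols, so the loss does not cancel.

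The second difference is coating. Without a capture antibody, gliadin must compete with everything else in the extract for a surface that holds roughly a few hundred nanograms of protein per well. The diluted extract represents 5 mg of cocoa per mL, containing roughly 1 mg of protein. If only 1% of that dissolved, it would supply about 10 µg/mL, enough to approach saturation and nearly 300 times the apparent gliadin concentration. The standards face no such competition. Together, these effects could readily exceed a 30% loss and could be severalfold, while triplicates would still agree.

The batch therefore cannot be declared compliant. If the signal is truly gliadin, 14 mg/kg is probably an underestimate and the batch may well exceed the limit. It should be retested with a sandwich ELISA validated for cocoa, such as R5 with a polyphenol-blocking extraction additive, including gluten-free cocoa both unspiked and spiked near 20 mg/kg before extraction. Adding that protein to the present assay would only worsen the competition during coating.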